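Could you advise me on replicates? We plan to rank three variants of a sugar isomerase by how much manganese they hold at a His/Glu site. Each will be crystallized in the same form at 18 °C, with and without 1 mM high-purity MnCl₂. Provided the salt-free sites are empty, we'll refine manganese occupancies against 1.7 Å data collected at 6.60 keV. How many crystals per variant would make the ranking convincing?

Before choosing a number, look at how the occupant gets its name: it appears when you add something, so you take it to be that thing. But an ingredient can be necessary for a site to fill without supplying most of what sits there. A scarce, stronger binder may take a share, and that bias survives any amount of averaging.

With manganese at a His/Glu site, the competitor to consider is stray zinc, probably favoured by its higher affinity for those ligands. Pure salt is no guarantee, since the protein and labware can supply it too. Refinement would credit zinc's electrons to manganese and inflate the occupancy. If your mutations change the proportions, the winner could simply be the variant that collects most zinc.

So budget first for measuring each variant at the zinc edge as well as the manganese edge, since a manganese signal alone leaves a mixture possible. One replicate should mean four low-dose datasets from one crystal, at 6.50, 6.60, 9.60 and 9.70 keV, plus a pair for any other metal in a 12 keV emission spectrum. Using common phases and resolution, scale the anomalous peaks to ordered sulfurs and fit the metals' occupancies together. Start with two crystals per variant and let their spread guide the final number. These occupancies are rough, so rank only variants whose manganese shares differ widely.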